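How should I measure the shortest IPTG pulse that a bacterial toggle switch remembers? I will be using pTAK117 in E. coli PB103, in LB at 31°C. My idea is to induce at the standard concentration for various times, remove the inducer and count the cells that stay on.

Change the concentration along with the time. The standard 2 mM works when left in the medium but misses brief pulses, so using it alone can make the minimum look more than twice as long. At 10 mM, expect 30 minutes to switch about a third to a half of cells.

Test 2, 5, 10 and 20 mM, each for 15, 30 and 60 minutes. Wash twice, regrow three hours without inducer, and score at least 500 cells per condition against uninduced cells. State each minimum with its dose, switched fraction and time after washout.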